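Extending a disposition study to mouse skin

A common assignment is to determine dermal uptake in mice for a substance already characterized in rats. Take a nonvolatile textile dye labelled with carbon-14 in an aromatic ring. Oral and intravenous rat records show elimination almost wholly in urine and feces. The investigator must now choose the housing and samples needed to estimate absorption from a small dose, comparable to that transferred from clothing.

Collect expired air throughout. Mice can oxidize label to CO₂ when rats barely do, so excreta and body counts alone may miss around a quarter of low-dose dermal uptake. This magnitude is tentative, and oral mouse results set no upper limit on it.

House animals singly in sealed flow-through chambers. Pass the exhaust through paired isopropanol traps and then paired 1 N sodium hydroxide traps, all iced, and include exhaled label in the absorbed total. Omit trapping only after a full-length pilot matching species, route and dose shows negligible exhalation.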